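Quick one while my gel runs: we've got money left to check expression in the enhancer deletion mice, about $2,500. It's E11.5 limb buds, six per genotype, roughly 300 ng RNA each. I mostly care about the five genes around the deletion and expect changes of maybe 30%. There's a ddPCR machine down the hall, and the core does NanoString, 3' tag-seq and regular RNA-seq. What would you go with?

I'd go with ddPCR. It has the precision for a 30% change, and five targets plus two references across twelve samples should fit your budget, probably at $1,000 to $1,500 with EvaGreen, depending on local rates.

- Reverse transcribe about 150 ng per sample in one batch and save the rest.
- Try each assay on pooled cDNA first. Start with 1 to 5 ng RNA equivalent per well, using less for abundant genes to avoid saturation.
- Run duplicates with intron-spanning primers, and normalize to two moderately expressed references, such as Tbp and Hprt. Keep both genotypes on each plate.
- Match somite counts, use littermates where possible, and don't mix forelimbs with hindlimbs, since staging alone can shift expression this much.

Embryo variation will be your limit. Six per genotype gives decent power at a coefficient of variation around 15%, but not at 25%, so put leftover money toward more embryos.

NanoString is a good alternative if your list grows to dozens of genes, though custom probes could eat the budget. I'd choose tag-seq or regular RNA-seq only if you also want downstream effects, since modest changes in weakly expressed genes are easily missed.

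If the result is borderline, measure allelic ratios in F1 hybrid heterozygotes, where the intact allele provides a control within each embryo.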